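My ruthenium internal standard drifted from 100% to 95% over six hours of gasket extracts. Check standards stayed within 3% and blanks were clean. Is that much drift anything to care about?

No, a drift from 100% to 95% over six hours is normal, and correcting for it is what the internal standard is there for. Check standards within 3% and clean blanks show that the run stayed in control, so report the results as usual.

Typical acceptance windows are around 70 to 130% or 80 to 120%, depending on the method. In future runs, I'd only investigate a sudden step, recovery approaching your limit or check standards starting to fail.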